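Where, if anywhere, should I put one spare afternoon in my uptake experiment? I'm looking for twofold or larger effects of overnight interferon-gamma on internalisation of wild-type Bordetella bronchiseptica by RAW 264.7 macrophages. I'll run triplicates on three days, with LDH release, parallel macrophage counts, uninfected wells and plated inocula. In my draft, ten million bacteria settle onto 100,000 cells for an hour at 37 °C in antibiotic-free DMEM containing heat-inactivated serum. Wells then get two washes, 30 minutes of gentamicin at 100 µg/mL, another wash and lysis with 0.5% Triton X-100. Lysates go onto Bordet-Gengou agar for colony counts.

Ten million bacteria on 100,000 macrophages is a heavy challenge, and wild-type B. bronchiseptica can kill these cells quickly through type III secretion. Damaged cells would admit gentamicin or detach, lowering recovery. That is a real risk, but LDH release and parallel counts should expose it, along with any effect of interferon on cell number.

What if those look healthy, the inocula match and the uninfected wells are sterile? Every colony would still be called internalised solely because it survived gentamicin, and nothing in the draft shows that extracellular bacteria die. B. bronchiseptica is often only modestly susceptible to aminoglycosides, and 30 minutes is a short exposure. Even a concentration that prevents growth may not kill thoroughly in that time.

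How much survival would matter? This organism adheres well, so washing will leave some on cells and plastic. If 1% of the inoculum stays and 1% of that survives, you recover a thousand extracellular bacteria. If true uptake were also a thousand, a doubling would appear as 1.5-fold. Alternatively, an interferon effect on attachment could pass for altered internalisation. Both errors could repeat faithfully across all three days.

Does anything else have a better claim on the time? Heat-inactivated serum removes complement killing, and Gram-negative bacteria generally tolerate brief Triton exposure. Interferon could increase intracellular killing, but the short assay limits that, which is also a reason not to lengthen the gentamicin step blindly.

Spend the afternoon testing the kill. Incubate the full inoculum for an hour in your medium without macrophages, then apply gentamicin at 100 and 300 µg/mL for 30 and 60 minutes, alongside an untreated sample. Pellet and wash the bacteria to remove the drug without discarding survivors, then plate and read after about two days.

If your present condition leaves only a few percent or less of the lowest count you expect from infected wells, keep it. If not, adopt the shortest, mildest treatment that does. Should none suffice, change to polymyxin B and hold it to the same standard before starting the comparison.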